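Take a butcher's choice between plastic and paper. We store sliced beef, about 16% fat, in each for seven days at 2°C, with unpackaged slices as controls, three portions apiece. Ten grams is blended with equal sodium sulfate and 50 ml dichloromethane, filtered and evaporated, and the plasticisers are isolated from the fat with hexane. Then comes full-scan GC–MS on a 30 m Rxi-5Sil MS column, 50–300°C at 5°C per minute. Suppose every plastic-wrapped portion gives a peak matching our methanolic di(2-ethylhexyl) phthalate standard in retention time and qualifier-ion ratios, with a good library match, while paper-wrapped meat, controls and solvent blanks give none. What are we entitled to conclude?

Let's follow a molecule of di(2-ethylhexyl) phthalate, or DEHP. In a plastic wrap it sits between polymer chains without being bonded to them. When fatty beef presses against it, it has somewhere favourable to dissolve, and seven days allows transfer even at 2°C. It is fairly stable in cold meat, dissolves readily in dichloromethane and is too involatile to leave with the solvent. It reaches the injector intact, probably with some fat, since hexane dissolves both.

Could that fat hide it or impersonate it? Most is triglyceride, which largely stays in the inlet or at the column head while DEHP travels on. On this slow ramp, the main free fatty acids emerge earlier and cholesterol later. Some minor lipids may emerge nearby, but an impostor would need the same retention time, the right proportions of ions such as m/z 149, 167 and 279, and a convincing full spectrum. It would also have to be absent from equally fatty paper-wrapped and unpackaged beef. That is very unlikely. Fat can change the response relative to a methanolic standard, but this matters mainly for quantification and detection limits.

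Could our molecule have joined during the work-up instead? DEHP is a common laboratory contaminant, but the controls met the same blender, sodium sulfate, filters and solvents. Contamination would have to pick out all three plastic-wrapped portions while sparing the six other portions and the blanks, so it is a poor explanation.

We can conclude that the plastic-wrapped beef contains DEHP and that it migrated from this packaging under these storage conditions. In the paper-wrapped and unpackaged beef, it was not detected at this method's sensitivity. We have not established a concentration, a health risk or the behaviour of other plastics, but for avoiding DEHP, the result favours this paper over this plastic.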